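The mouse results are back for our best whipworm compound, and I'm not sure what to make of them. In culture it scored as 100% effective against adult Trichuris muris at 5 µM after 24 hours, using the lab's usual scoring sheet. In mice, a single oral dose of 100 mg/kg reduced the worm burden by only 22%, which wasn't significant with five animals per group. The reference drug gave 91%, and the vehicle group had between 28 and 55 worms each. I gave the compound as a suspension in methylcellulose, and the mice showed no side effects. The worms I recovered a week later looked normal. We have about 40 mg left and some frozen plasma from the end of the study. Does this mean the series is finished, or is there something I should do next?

The series isn't finished. One dose of one compound failed, and with that spread in controls, 22% could be no effect at all. I'd consider three explanations, in this order:

- Too little compound reached the worms for long enough. It may dissolve poorly, or be absorbed and cleared before reaching the caecum. Better formulation, repeat dosing or a more suitable analogue could fix that.
- The worms were only temporarily paralysed. If your sheet scores movement, "100% effective" means they all stopped moving, which doesn't tell you how many died. You may need to rank analogues by irreversible activity.
- Binding to protein or gut contents, or bacterial breakdown, removed the activity. That would call for less lipophilic or more stable analogues.

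Start with a washout experiment, which needs under a milligram. Expose adults to 1, 5 and 25 µM for 2, 6 and 24 hours, wash, and score blind for another 72 hours. Before calling any that stay still dead, try a viability stain such as propidium iodide, checking that it separates live from heat-killed whipworms. Alongside, check solubility, activity with added serum and stability in caecal contents.

If the worms don't recover, dose a few mice and measure compound in plasma, caecal contents and caecal wall at about 2, 6 and 24 hours. Your week-old plasma samples will probably be blank regardless.

Hold off repeating the efficacy study, since three daily doses in five mice would consume nearly all 40 mg. I'd drop the series only if several analogues fail despite sustained caecal exposure.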